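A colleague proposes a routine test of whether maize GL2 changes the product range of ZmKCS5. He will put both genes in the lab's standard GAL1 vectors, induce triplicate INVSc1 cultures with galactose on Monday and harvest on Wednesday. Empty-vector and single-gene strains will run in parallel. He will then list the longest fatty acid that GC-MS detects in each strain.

A quick reading of this experiment would wrongly say that GL2 increases output without lengthening chains. After 48 hours under GAL1, this pair gives about twice as much very long chain fatty acid, all within yeast's normal 28:0 limit. It does make 30:0 under GPD after 72 hours in glucose, and no amount of replication would expose that omission. His wild-type diploid and his controls should stay. He should transfer both genes to high-copy GPD vectors, start selective glucose cultures at 30°C on a Monday, and harvest on Thursday.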